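Dear colleague,

A hasty reader of an Arctic plankton survey would count every PCR peak as a species of the diatom Pseudo-nitzschia, since the primers are called genus-specific. They also match a cold-water diatom of another genus, however, and its product is a plausible size. The species count comes out too high.

Immunologists face something similar. Helper T cells bearing both CD25 and CD127 are mostly conventional cells in blood, but in breast tumours they can resemble regulatory cells, possibly because they are converting. Applying the blood rule there exaggerates the kinship between the two lineages.

In both cases, an identifying rule has travelled beyond the place where it was tested. Now to your proposal.

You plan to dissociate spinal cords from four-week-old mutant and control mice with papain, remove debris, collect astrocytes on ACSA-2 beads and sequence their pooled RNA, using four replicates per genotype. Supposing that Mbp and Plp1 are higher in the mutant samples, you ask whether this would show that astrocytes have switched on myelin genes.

Your antibody stands where the primers and the blood rule stood, and anything else it captures will be recorded as an astrocyte. In forebrain at this age, the eluate can be just 60% astrocytes and a third O4-positive oligodendroglia, probably because some bear the same antigen. For spinal cord this is only a suspicion, but extra oligodendroglia in the mutant samples would produce exactly your result.

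Unlike peaks on a trace, cells cannot be told apart once their RNA is pooled, so act before lysis. Split a pilot suspension from each genotype. Give one half anti-O4 beads for 15 cold minutes, wash, pass it over a column, and label the flow-through with ACSA-2 beads. Select the other half directly, then stain both eluates for ACSA-2, O4 and viability. Limited forebrain evidence suggests about 85% astrocytes and 6% O4-positive cells after depletion. Adopt it if your cords benefit too, and treat any remaining myelin hits as possible carry-over until in situ hybridization places them inside astrocytes.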